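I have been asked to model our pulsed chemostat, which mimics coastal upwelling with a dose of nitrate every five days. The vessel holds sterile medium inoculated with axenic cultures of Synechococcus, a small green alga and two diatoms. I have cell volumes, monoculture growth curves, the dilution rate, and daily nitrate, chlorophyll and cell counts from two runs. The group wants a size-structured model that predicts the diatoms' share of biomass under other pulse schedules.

With size classes and diatom share involved, my first thought is the grazing term. When grazers of every size share one low-prey refuge, tiny cells can be overprotected and diatoms can end up scarcest, even though chlorophyll looks fine. For a coastal food web, I would make the feeding threshold rise with grazer volume.

But these are axenic cultures in sterile medium. Nothing in the vessel eats the algae, so there is no refuge to choose. An ordinary nutrient competition model will do, and I will build it as follows.

1. I will convert counts to biomass, using cell volumes and a carbon conversion suited to each group.
2. I will estimate each species' maximum growth rate, µmax, from its monoculture curve. Growth will follow µ = µmax·N/(K + N), where N is nitrate and the half-saturation constant K starts at a literature value.
3. I will write dB/dt = (µ − D)·B for each species, where B is carbon biomass and D is the dilution rate.
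4. I will balance nitrate with dN/dt = D·(Nin − N) − Σq·µ·B, where Nin is the feed concentration and q is each species' nitrogen-to-carbon ratio. Each dose enters as a jump in N.
5. I will start from the measured inoculum and fit the uncertain parameters to nitrate and species biomass from the first run.
6. I will predict the second run without refitting. I need to check every species, since total chlorophyll can hide errors that cancel.
7. If cells keep dividing well after nitrate runs out, I will add internal nitrogen storage and repeat the fit and check.

Once that works, I can simulate the other schedules and report diatom carbon over total carbon, flagging any schedule far from the one we ran. If the diatom share is wrong, I will look at uptake, storage, light and silicate supply.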